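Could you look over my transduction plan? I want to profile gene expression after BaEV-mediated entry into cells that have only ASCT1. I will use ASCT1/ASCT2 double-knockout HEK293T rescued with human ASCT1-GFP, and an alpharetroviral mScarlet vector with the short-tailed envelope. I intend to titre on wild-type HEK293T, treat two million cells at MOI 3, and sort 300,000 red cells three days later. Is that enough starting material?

No, you should expect thousands of red cells where you need hundreds of thousands. Your wild-type titre will mainly measure entry through ASCT2. In this system human ASCT1 is hundreds of times less efficient, and an MOI of 3 that transduces most wild-type cells reaches roughly 0.1% of the rescue line.

For delivery alone I would send you to VSV-G, which does not require ASCT2. Since your question concerns BaEV entry itself, find out what is feasible before making the large batch.

1. Plate rescue, wild-type and unrescued knockout cells. Give each the same stock at MOI 0.1, 1 and 3, and include mock and VSV-G wells.
2. Acquire at least 100,000 cells per well on day 3, because positives will be rare. Compare titres using doses below saturation.
3. Should the two receptor-bearing lines prove similar, dose from the rescue line's titre. If VSV-G also struggles, look into cell health or a general block. If BaEV alone is weak, go on.
4. Spin the cells with vector at MOI 3 for 2 hours at 1,200×g and 23 °C. You will gain several-fold, with most of the deficit remaining. Spinning also lifts background, so treat the unrescued knockout identically and subtract its positive fraction.
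5. Divide 300,000 by that net fraction and by your sort recovery. A net fraction of 0.4% with 50% recovery, for example, would mean sorting 150 million cells.

I regard that large sort as worth trying, although it is not an established solution. You could also try collecting a few cells, expanding them and rechecking mScarlet and ASCT1-GFP, but that would lose your day 3 time point.

Please do not take syncytia as reassurance. Overexpressed ASCT1 supports strong BaEV fusion despite poor vector entry, for reasons that remain unclear. Book the sequencing only once the pilot fraction gives a sort you can supply and finish.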